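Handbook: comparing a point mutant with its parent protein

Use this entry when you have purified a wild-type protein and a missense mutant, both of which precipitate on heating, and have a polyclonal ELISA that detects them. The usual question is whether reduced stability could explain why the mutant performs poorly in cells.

1. Set up each protein both with and without a crowder. This choice matters most, because the packed cell interior promotes self-association, and dilute buffer can conceal a real weakness.
2. Add one volume of 1 mg/ml protein to three of buffer or 40% (w/v) Ficoll 70, giving equal protein concentrations in zero or 30% Ficoll. Use PBS, pH 7.4, with 0.1% polyethylene glycol throughout.
3. Heat triplicates together for two hours, holding matched controls at 4°C. Scout 37–70°C before narrowing to 2°C intervals, since crowding may move the transition.
4. Chill, spin at 10,000 × g for 20 minutes, and assay the supernatants. Ficoll affects pelleting and possibly ELISA, so confirm with samples diluted to one low Ficoll concentration before spinning, using matched standards.
5. Fit midpoints to percent-of-control curves. Report mutant minus wild type for each medium, then the Ficoll gap minus the buffer gap, with confidence intervals. A negative final value means Ficoll selectively disadvantages the mutant.
6. Titrate Ficoll and compare dextran and sucrose before blaming crowding itself, because the supporting evidence is thin.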